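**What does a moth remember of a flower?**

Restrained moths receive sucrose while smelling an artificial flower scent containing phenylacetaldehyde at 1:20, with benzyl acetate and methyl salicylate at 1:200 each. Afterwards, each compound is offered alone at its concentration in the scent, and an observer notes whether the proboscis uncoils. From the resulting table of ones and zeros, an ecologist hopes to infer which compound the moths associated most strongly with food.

A binary response records only that a threshold was crossed, however large the margin. As an illustrative model, let a moth respond when m × s(c) > T, where m is memory strength, s(c) is the sensory signal at concentration c, and T is that moth's threshold.

The smallest memory that produces a response is therefore T/s(c). At high concentrations this is small, so weak and strong memories both score one. Equalising concentrations at a high level leaves that ceiling intact.

To separate two memories, assuming comparable signals, we need:

weak m < T/s(c) < strong m.

Hence c must fall. Test every compound in one series reaching about tenfold below the weakest training concentration: here 1:2000, 1:200 and 1:20, in that order. Compare response proportions with the blend's, expecting 1:2000 to be most informative.

A zero could also mean that the signal vanished, so confirm that separate moths can learn and discriminate each compound at 1:2000.

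The model does not supply the tenfold figure, which rests on limited honeybee evidence. Pilot it, going lower if everything matches the blend and trying an intermediate dilution if all responses collapse.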